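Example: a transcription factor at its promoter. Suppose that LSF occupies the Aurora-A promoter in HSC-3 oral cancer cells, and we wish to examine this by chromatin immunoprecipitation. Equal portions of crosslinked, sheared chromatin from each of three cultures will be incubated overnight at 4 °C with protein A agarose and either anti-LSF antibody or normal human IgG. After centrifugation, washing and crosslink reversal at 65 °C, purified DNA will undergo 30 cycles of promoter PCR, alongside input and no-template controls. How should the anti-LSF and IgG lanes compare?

Crosslinking fixes proteins to the DNA they occupy in the cell, and shearing breaks that DNA into short fragments. The anti-LSF antibody binds fragments carrying LSF, and protein A agarose captures the antibody so that those fragments pellet with the beads. After washing and crosslink reversal, PCR reports how much Aurora-A promoter was recovered. Normal human IgG also binds protein A, but has no specific affinity for LSF, so it shows how much promoter DNA comes down through nonspecific sticking.

Could that background be amplified enough to make the lanes look alike? This would require so much carryover that both reactions approached their plateau. Thirty cycles is an ordinary number for the small amount of DNA recovered from washed immunoprecipitates, and background usually gives a weak band at most. Both tubes receive equal chromatin and the same beads and washes, so specific capture adds promoter DNA above a shared baseline. Endpoint band intensity is only semiquantitative, but it is adequate for this comparison.

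The anti-LSF lane should therefore show a clear band of the expected promoter size, while the IgG lane should show a faint band or none. The input should give the same product, and the no-template lane should be blank. Seeing this pattern in all three cultures indicates that the Aurora-A promoter is enriched in LSF-bound chromatin, as expected if LSF occupies it in HSC-3 cells.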